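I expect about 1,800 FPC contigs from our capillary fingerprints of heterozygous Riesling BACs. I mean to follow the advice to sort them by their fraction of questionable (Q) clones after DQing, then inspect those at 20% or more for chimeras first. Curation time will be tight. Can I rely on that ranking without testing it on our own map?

The customary route is to trust the DQer and review weak end-merges, but that overlooks grapevine chimeras formed before merging. Most also stay intact at 1e-60, so I do need something more. Still, I can't adopt the ranking untested, because results aren't consistent from lab to lab. It might just hand me my biggest contigs.

I'll pair contigs having at least 20% Q clones with low-Q contigs of about the same size and number of anchors. Using our markers or BAC end sequences, I'll score a contig as chimeric only if two different chromosomes each claim at least two clones. Then I'll compare the proportions in the two groups, remembering that I'm measuring only joins between chromosomes. I'll also open the pre-merge build to see when each error entered.

If the Q-rich group is clearly worse, I'll try working down the ranking. If the groups look alike, or I have just a handful of chimeras, I'll screen broadly. In both cases I'll cut only where anchors demand it, and make sure each piece lands in one region.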